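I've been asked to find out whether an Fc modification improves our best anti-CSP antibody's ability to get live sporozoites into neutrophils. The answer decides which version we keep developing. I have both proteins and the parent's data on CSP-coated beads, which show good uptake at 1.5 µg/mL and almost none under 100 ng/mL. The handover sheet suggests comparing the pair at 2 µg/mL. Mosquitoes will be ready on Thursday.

Live sporozoites can be taken up at antibody doses a hundredfold or more below those that work clearly on CSP beads. At 2 µg/mL, both versions would probably saturate, and I could discard a real improvement as a tie.

So I'll center on low ng/mL, running both through six fivefold steps starting at 125 ng/mL, alongside no-antibody wells. That range is an extrapolation from limited evidence, so Thursday is for locating the slope. If everything reads high, I'll dilute further. I'll judge the modification only where the parent's uptake still depends on dose.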